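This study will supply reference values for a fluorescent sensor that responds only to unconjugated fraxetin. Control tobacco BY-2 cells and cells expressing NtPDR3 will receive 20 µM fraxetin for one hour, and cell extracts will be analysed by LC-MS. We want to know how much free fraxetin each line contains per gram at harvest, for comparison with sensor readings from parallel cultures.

The primary outcome will be intracellular free fraxetin, in nanomoles per gram of fresh cells.

This outcome is misleading when used to infer transport direction. Cells expressing this exporter can contain more free fraxetin than controls while storing far less as glycosides, so a study of direction needs parent and conjugates in both cells and medium. Our question concerns the size of the free pool itself. The parent measurement answers it, whatever combination of transport and metabolism sets the level.

Cultures will be matched for density and induction treatment. Cells will be filtered, promptly weighed and frozen, and extracted in acidified methanol. Fraxetin will be separated chromatographically from its glycosides and quantified against a fraxetin standard. Glycosides will be excluded from the outcome, because adding them would count material that the sensor does not detect.

We will report the mean and spread across independent cultures of each line. A higher value in expressing cells will be accepted as a larger free pool and used directly as the sensor's reference.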